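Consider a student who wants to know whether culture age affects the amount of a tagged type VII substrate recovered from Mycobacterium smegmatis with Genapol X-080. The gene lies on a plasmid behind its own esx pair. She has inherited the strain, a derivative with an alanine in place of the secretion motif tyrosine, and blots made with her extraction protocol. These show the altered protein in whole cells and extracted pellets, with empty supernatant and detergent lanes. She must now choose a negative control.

The existing motif mutant is the right choice. Such mutants mislead when they stop release into the medium but leave the protein extractable, and deleting the accompanying esx pair is then the better option. Here, the detergent lane is already known to be empty for this protein, host and protocol, although the protein is still made. No new construct is needed. She should extract equal amounts of both strains at each time point, blot the fractions with the usual lysis and surface markers, and treat the mutant's extract as background.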